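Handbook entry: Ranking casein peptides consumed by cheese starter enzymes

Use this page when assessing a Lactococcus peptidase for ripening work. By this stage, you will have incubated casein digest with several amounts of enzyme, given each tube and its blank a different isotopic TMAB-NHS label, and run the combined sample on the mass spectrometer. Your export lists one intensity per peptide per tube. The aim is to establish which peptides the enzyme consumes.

1. Search for iodinated Tyr and His (+125.897 or +251.793 Da) and cyanylated Cys (+24.995 Da). Label impurities can generate these unevenly between tubes, so a smaller peak need not mean digestion.

2. Quantify only peptides lacking all three residues. Deleting just the modified forms leaves their depleted parents in your table.

3. Record these residues as untested, since their absence reflects your filtering.

4. Waive the exclusion only when identical untreated aliquots, labeled with every tag, show equal signals and negligible side products, because reagent batches may differ.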